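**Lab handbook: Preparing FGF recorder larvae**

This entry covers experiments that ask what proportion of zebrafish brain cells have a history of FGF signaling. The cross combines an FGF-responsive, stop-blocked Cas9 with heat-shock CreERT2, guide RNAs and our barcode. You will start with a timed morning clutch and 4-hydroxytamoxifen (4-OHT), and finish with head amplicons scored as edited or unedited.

1. Start CreERT2 production at 8 hours post-fertilization with 35 minutes at 37°C. Activate it overnight with 10 µM 4-OHT at 28.5°C.
2. At 24 hours, distribute carriers into individual PCR tubes with 100 µl of that medium, so drug accompanies every pulse.
3. **Complete 16 thermocycler cycles of 37°C (25 minutes) and 28.5°C (45 minutes).** Disable lid heating and replenish the drug after four cycles. Each pulse probably unlocks few cells, so even three distant shocks miss most barcodes. Cycling can lift editing from roughly 20% to 80%.
4. Around 48 hours, allow four more hours in dishes of drug at 28.5°C for remaining CreERT2 to act, then wash.
5. Sequence heads on day three, retaining small amplicons because cycling enlarges deletions. Report the unmappable share.
6. Include singly shocked and undrugged cycled siblings, and record deaths through day six. Extra mortality is not expected, but the schedule is only lightly tested.
7. Reserve single pulses for work needing sparse labels or smaller deletions.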